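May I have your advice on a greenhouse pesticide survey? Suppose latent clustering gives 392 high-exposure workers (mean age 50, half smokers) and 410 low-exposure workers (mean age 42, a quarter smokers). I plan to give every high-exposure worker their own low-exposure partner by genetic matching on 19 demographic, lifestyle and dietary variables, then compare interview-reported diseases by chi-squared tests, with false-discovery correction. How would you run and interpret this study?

Consider a 55-year-old smoker in your high-exposure group looking for a partner. He is one of 196 smokers competing for about 103 low-exposure smokers, so nearly half of them must be paired with nonsmokers, often younger ones. He still brings his extra years of ageing and smoking to the interview, whatever the pairing is called.

The underlying difficulty is that giving 392 workers their own partners from a pool of 410 discards only 18 people. Even if all 18 were nonsmokers, control smoking would rise only from 25% to 26%, against 50%. Dropping the youngest 18 instead would raise mean age by roughly one year, against an eight-year gap. Genetic matching cannot overcome this, because rearranging partners does not change who is in each group. The remaining differences could easily produce substantial excesses of cardiovascular and respiratory disease without any pesticide effect, and false-discovery correction does not remove that bias.

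Differential recall could also inflate reports among workers who know they are heavily exposed. That is probably smaller for diagnosed diseases than for vague symptoms, and checking a subset against medical records would help.

As planned, your matched comparison will be almost the crude comparison, and excess disease could not be attributed to pesticides. I would instead use propensity-score overlap weighting, or match exactly on smoking with an age caliper and accept losing at least about 93 exposed workers, probably more. Check that standardized differences are below about 0.1 before examining outcomes. Then estimate prevalence ratios with models that respect the weights or pairs, adjusting further for age and pack-years, and apply your false-discovery correction. Interpret the results as cross-sectional associations among workers who have comparable counterparts in the other group.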